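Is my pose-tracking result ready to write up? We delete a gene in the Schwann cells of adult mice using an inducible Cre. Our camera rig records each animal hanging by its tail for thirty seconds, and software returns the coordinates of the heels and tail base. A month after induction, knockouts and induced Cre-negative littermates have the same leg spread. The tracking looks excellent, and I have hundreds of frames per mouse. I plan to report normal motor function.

That report could label impaired mice as healthy. With mild neuropathy, the legs may stay wide for the first couple of minutes and only then creep inward, whereas controls generally remain wide through minute six. Even perfect tracking cannot recover something that happens after the camera stops.

Keep your rig, obtain approval for a longer suspension, and record six minutes without a break, ending early for distress. Don't stitch short clips together, because rests might allow recovery.

With genotypes masked, compute the heel-to-heel angle with its vertex at the tail base. Drop twisting and climbing frames by a preset rule. Average over 1–2 minutes and over 4–5 minutes, giving two values per mouse. Your main comparison is the later value in knockouts versus controls, and subtracting the earlier value shows progression.

Those intervals rest on a single model, so inspect your own minute-by-minute curves and confirm that controls stay wide. Back up any narrowing with rotarod and nerve conduction. For now, your data support only "no difference in spread within 30 seconds".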